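A quick glance at "preserved in ethanol" might persuade you that a milk sample cannot be cleared of host DNA before sequencing, since damaged bacteria should lose theirs to the same digestion. Yet enough bacterial DNA can remain for sensitive detection, though nobody knows why. A treatment can wreck a specimen and still spare what the assay reads.

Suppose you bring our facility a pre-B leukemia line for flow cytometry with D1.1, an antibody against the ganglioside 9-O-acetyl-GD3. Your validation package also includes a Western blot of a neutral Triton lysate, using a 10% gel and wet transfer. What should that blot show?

Predicting a blank means trusting the procedure to remove everything recognizable. Electrophoresis corresponds to the ethanol and digestion, and sugars fastened to proteins to the DNA that remains, although no common mechanism is implied. Overlook them, and you will dismiss real bands and may overestimate the ganglioside.

Expect numerous bands, including one near 100 kDa attributed to sialylated nucleolin and another near 75 kDa, though your line may differ. The proteins probably bear sugars resembling the lipid's, and their 9-O-acetyl sialic acid can survive gel and transfer. Ask us for an adjacent anti-nucleolin strip, and report your flow result as D1.1 binding. To claim the ganglioside, order a thin-layer immuno-overlay of lipids extracted without alkali.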